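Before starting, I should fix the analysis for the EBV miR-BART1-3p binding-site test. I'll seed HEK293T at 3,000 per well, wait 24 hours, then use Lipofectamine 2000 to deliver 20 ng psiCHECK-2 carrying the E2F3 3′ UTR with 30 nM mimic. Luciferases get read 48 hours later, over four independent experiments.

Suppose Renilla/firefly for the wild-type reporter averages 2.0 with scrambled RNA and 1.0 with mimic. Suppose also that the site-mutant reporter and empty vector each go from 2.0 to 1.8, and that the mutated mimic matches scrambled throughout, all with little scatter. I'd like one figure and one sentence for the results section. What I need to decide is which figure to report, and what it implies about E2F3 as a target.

The site mutant and empty vector both fall by 10% with mimic, so a small part of the wild-type drop is independent of the site. The wild-type reporter retains 1.0/2.0 = 0.50 of its signal, against 1.8/2.0 = 0.90 for the site mutant. The corrected ratio is 0.50/0.90 = 0.56, or about 44% site-dependent repression. I'll calculate that within each experiment and report the mean and confidence interval across the four.

Could 30 nM mimic be forcing the result? It may well exceed the level in infected cells, which would matter if I were estimating how strongly EBV represses endogenous E2F3. This test asks whether the microRNA can recognise this site. General overloading would not spare a reporter differing only at that site, and the mutated mimic does nothing at the same dose. The dose therefore doesn't undermine the reading, and I'll keep the design.

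The figure to report is 44%, which supports the E2F3 3′ UTR as a direct, sequence-specific target through the predicted site.

The results sentence will read: "In HEK293T cells, miR-BART1-3p mimic repressed the E2F3 3′ UTR reporter by approximately 44% relative to the binding-site mutant, whereas a mutated mimic had no effect, supporting direct targeting through this site (four independent experiments)."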